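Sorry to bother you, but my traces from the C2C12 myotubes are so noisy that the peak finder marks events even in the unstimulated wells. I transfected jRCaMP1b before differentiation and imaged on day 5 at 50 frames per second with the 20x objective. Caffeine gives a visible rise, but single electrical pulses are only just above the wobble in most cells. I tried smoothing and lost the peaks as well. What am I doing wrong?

Most likely you're just imaging too fast. At 50 frames per second, each frame collects few photons, and jRCaMP1b is slow enough, decaying over hundreds of milliseconds, that you gain little from the speed. Try 10 frames per second with 80 to 100 ms exposures and 2 by 2 binning.

You can test this on your existing movies by outlining whole myotubes, subtracting background and averaging every five frames. Then average the responses aligned to the pulse times. Measuring a fixed window after each pulse works better than free peak finding, and you can set the threshold using your unstimulated wells.

If that doesn't rescue it, check these in order:

- Expression may be weak by day 5 because the plasmid is diluted and lost. If cells are barely above background, use a higher NA objective or make a stable line.
- The pulses may be marginal, or the myotubes immature. Caffeine bypasses excitation, so try raising the voltage and giving a one-second train at 20 Hz. If trains also fail, differentiate for two more days.
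- If the wobble also appears in cell-free regions and matches across cells, look for lamp flicker or room light.

Some events in unstimulated wells may be real, since myotubes can fire spontaneously. If single pulses remain marginal, Cal-520 AM should give a much larger signal.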